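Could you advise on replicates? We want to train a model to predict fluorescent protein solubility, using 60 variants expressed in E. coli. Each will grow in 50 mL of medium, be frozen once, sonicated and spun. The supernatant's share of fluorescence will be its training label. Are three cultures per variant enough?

First consider what else contributes to that label. When two processes raise one number, replication only makes the overestimate more precise. Extra free DNA in a binding gel, for example, can reflect prevented precipitation as well as weakened binding, however often you run it.

Your second contributor could be aggregates that retain fluorescence. Sonication can suspend them, probably as very fine particles, so the model might learn that clumping variants are soluble.

Experience elsewhere is divided, so pilot a few variants and mEGFP with both sonication and mild detergent, watching for variants that only sonication extracts. For the labels, use B-PER without sonication: 4 mL per gram, 15 minutes of rocking, then 10 minutes above 20,000 × g. Start with three cultures, and let their scatter in the fraction extracted decide whether you need more.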